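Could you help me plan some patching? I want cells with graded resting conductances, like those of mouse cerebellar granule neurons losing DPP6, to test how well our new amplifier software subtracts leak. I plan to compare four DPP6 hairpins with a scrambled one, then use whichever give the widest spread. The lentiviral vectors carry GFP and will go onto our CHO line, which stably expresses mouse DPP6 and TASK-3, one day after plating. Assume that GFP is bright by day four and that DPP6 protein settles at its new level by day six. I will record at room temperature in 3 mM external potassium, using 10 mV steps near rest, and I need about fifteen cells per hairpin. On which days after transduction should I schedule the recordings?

Day six looks like the natural starting point, since GFP on day four only tells us that a cell was transduced. But we need the conductance to have settled, and the cells to be fit for patching.

Could the current lag behind DPP6? It might, if DPP6 affects how much TASK-3 reaches or stays at the surface, so a day's margin is sensible. Could knockdown do nothing without the neuron's Kv4 channels? DPP6 can also support TASK-3 current, and we have both proteins in the line, although the size of the effect is uncertain. Our solutions should reveal it, because 3 mM potassium gives a strongly negative reversal potential, and small steps keep TASK-3 rectification modest.

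Then we should consider what happens in the dish while we wait. Granule neurons stay put, but CHO cells double at least about once a day. By day seven they will have been plated for eight days, allowing up to 2⁸ = 256-fold growth. At ordinary seeding densities we would have an overgrown sheet. Touching CHO cells can also be electrically coupled, so we could record the neighbours' conductance and capacitance too. That could swamp the hairpin differences and make good leak subtraction look faulty.

Does splitting them cost us the knockdown? It shouldn't, because the lentivirus integrates and daughter cells inherit the hairpin. Freshly detached cells may have disturbed surface proteins, but overnight recovery should largely deal with that.

We need 5 × 15 = 75 cells including the scrambled control. At an assumed fifteen good recordings daily, that takes 75/15 = 5 days.

Let's record on days seven to eleven, with two precautions. We should passage the cultures before confluence, around days two and five and as needed afterwards, seeding sparse coverslips the day before each session so that we patch isolated green cells. We should also record three cells from every group each day, so that drift cannot pass for a hairpin effect. I'm fairly confident of that window and expect lower conductance with stronger knockdown, but I'm less sure how wide the spread will be.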